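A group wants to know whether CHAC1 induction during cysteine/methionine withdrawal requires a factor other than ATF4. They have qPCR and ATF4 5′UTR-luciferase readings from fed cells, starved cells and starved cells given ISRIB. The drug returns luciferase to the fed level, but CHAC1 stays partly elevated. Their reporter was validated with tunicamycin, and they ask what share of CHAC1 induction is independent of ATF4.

Calling the remainder independent assumes that ISRIB removed all induced ATF4, so first derive how much is left.

For any readout, let U be the fed signal, S the starved signal and I the starved signal with drug. Starvation adds S − U, and the drug removes S − I. The fraction inhibited is therefore f = (S − I)/(S − U), leaving 1 − f.

Luciferase reflects translation through the ATF4 leader, whereas ATF4 abundance also reflects its own transcription and degradation. Their fractions need not match under starvation just because they match under tunicamycin. Starvation also makes the reporter's denominator small, which magnifies noise. In practice, reporter f can reach one while protein f falls short, by an amount that must be measured locally.

Collect ATF4 blots and luminescence at one time point, with and without ISRIB, from fed, starved and tunicamycin-treated cells. Confirm that S − U clearly exceeds noise, then calculate both fractions. If the blot's 1 − f is above zero, residual ATF4 could drive the remaining CHAC1, and these data cannot give an independent share.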